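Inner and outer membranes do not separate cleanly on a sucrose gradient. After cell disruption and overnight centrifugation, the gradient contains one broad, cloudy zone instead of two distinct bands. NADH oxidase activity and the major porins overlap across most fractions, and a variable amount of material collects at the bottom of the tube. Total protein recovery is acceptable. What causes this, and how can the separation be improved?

The likeliest cause is mixed inner and outer membrane vesicles formed during harsh disruption, particularly sonication. Residual magnesium and undigested peptidoglycan also hold the membranes together. The variable pellet is probably unbroken cells and aggregates, although outer membrane itself will pellet if the densest sucrose is too light.

Start with fresh cells and make spheroplasts in cold 0.75 M sucrose and 10 mM Tris at pH 7.8, using about 0.1 mg/ml lysozyme and slowly adding two volumes of 1.5 mM EDTA. Lyse osmotically or with one or two French press passes near 10,000 psi. Clear twice at about 5,000 g, pellet the membranes at 100,000 g or more for an hour, and homogenize thoroughly in 20% sucrose with EDTA.

For E. coli, layer this over steps of 53% and 73% sucrose (w/v), containing 1 mM EDTA and no magnesium. Spin in a swinging bucket at 100,000 to 200,000 g for about 18 hours, with minimal braking. Expect brownish inner membrane at the upper interface and white outer membrane at the lower.

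Run a second tube with a quarter of the load to test for overloading, and examine any pellet microscopically for intact cells. If overlap persists, try flotation from dense sucrose. Other species and LPS mutants may need different steps, because outer membrane density varies.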